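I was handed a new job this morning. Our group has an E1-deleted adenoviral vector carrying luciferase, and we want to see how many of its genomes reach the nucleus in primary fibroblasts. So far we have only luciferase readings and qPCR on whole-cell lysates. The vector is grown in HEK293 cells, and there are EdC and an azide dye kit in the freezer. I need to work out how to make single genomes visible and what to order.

The producer line decides this. HEK293 cells replicate the vector but do not usefully label its DNA with EdC, so my particles would probably be dark. I will order 5-vinyl-2′-deoxyuridine (VdU) and supply up to 50 µM from 4 hours after infection until harvest. I also need the intercalating probe acridine orange–6-methyl-tetrazine, since ordinary tetrazine dyes can miss VdU entirely. Fixed samples get 50 µM fresh probe in PBS for 4 hours at 37°C. First I will check that replication compartments in our HEK293 cells stain above infected controls lacking VdU.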